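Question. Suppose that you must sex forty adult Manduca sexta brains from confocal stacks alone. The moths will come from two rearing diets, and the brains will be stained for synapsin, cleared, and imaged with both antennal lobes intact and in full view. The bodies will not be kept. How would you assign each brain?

Model answer. Dissection damage is the obvious worry, but the antennal lobes will be intact.

Sexing by familiar anatomical units can fail when the best difference straddles their borders and is averaged with unchanged tissue. In Drosophila melanogaster, this hid the male-enlarged arch, ring and lateral junction, which are visible in raw nc82 stacks and outperform the glomeruli. That matters when the familiar units leave the sexes overlapping. In Manduca they do not, because males have a macroglomerular complex, a sharply bounded cluster far larger than the corresponding female glomeruli.

I would therefore use the antennal lobe as usual. I would step through each stack to where the antennal nerve enters, calling the brain male if the complex is present and female if it is absent.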